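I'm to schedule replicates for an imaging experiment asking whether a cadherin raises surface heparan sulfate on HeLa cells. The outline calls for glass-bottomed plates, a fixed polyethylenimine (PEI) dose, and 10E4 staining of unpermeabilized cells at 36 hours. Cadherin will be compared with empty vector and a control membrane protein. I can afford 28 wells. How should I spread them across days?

Before counting wells, I notice that every condition shares a step capable of lowering the signal. If one condition resists that step, it gains an advantage that repetition will faithfully reproduce.

PEI promotes internalization of heparan sulfate proteoglycans. Should the cadherin oppose this, I'd mistake dimmed controls for a brightened test sample. Such protection probably occurs with ephrin-B1 in HEK293T cells; in HeLa it's a possibility to check.

Fixing the PEI dose won't remove it, so each day needs seven wells: three plasmids with PEI, three with Lipofectamine, and one untreated. That allows four independent days. I'll verify that lipid plus vector matches untreated cells and that surface cadherin is similar between reagents. Then I'll calculate R, cadherin over vector, from background-subtracted medians, and estimate log(R with PEI) − log(R with lipid), with a confidence interval across days. Recovery toward untreated levels with PEI alone suggests protection, whereas exceeding them with both reagents supports a true increase.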